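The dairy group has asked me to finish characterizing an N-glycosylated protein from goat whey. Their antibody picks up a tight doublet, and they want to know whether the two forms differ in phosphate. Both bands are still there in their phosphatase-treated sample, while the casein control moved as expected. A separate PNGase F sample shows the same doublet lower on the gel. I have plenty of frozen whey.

I am tempted to answer no, but casein cannot tell me whether this protein's phosphate is accessible, or whether its glycans obscure a shift. Two unsuccessful single digests can still give one band when combined.

So I will denature some whey, add NP-40, remove the N-glycans, and then give half phosphatase and half only its buffer, without phosphatase inhibitors. If only the treated half merges, with no loss of signal, phosphate is the likely difference. I don't know how often this happens, but two neighboring lanes will check it here.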